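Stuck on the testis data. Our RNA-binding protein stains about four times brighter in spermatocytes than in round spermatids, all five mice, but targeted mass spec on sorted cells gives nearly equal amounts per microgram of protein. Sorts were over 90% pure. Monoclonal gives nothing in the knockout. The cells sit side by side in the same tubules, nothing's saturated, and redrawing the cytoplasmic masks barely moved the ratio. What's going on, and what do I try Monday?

My best bet is that the monoclonal's epitope is less available in round spermatids. The knockout shows that the antibody is specific, but not that it detects the protein equally well at every stage. I'd trust the mass spec on abundance for now.

First, check that your ratio uses mean intensity. Pachytene spermatocytes have several times the volume of round spermatids, so integrated signal could differ fourfold at equal concentration. If you used means, these are the causes I'd consider, in order:

1. The epitope is physically masked. Repackaging into RNP complexes could bury it in fixed tissue, whereas digestion for mass spec releases everything. Stronger retrieval should narrow the gap.

2. The epitope is modified or missing. Stage-specific phosphorylation and splicing are both common in testis. Phosphatase can rescue the former, while the latter needs an antibody to a shared region. Compare the immunogen's position with your measured peptides and known isoforms.

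3. The methods sample different pools. Protein that moves into the spermatid nucleus escapes your cytoplasmic masks, and dissociation can strip cytoplasm from spermatocytes. Remeasure whole cells, including chromatoid bodies, and stain some sorted cells to see whether the ratio survives sorting.

On Monday, stain adjacent sections from two or three mice with your usual protocol, Tris-EDTA pH 9 retrieval (20 minutes at 95°C), RNase A (100 µg/mL, 30 minutes at 37°C), or lambda phosphatase. Include buffer-only controls and knockout sections, and compare stage-matched tubules. Look for spermatids getting brighter, since the ratio also falls if you merely extract protein from spermatocytes.

Alongside, blot equal protein from the sorted populations with the same monoclonal. Equal bands point to masking or localization, while a weaker spermatid band points to a modification or isoform.

If nothing shifts, try an antibody to a distant epitope, validated on the knockout. Even staining with that would strongly support similar abundance with a stage-specific change in the protein's state, which could be worth pursuing.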